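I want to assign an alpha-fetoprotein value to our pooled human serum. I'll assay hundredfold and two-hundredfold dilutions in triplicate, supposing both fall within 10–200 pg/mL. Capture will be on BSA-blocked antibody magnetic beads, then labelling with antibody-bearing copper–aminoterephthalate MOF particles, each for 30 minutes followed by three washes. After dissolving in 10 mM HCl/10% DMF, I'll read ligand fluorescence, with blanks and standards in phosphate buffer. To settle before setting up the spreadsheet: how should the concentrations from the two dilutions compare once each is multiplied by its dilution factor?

The fluorescence comes from aminoterephthalate released when acid dismantles the MOF and relieves copper quenching. It therefore measures how much label remains with the beads, and reports AFP only insofar as AFP holds that label there.

Serum could contribute its own fluorescence or bind copper, but it starts at only 1% or 0.5% and is washed away before the particles arrive. Even if each wash left a generous tenth behind, six washes would reduce soluble material roughly a millionfold. Direct optical interference should be negligible. Any effect of phosphate on the MOF during labelling or washing would be shared by samples and standards.

The more plausible concern is serum protein adhering to the beads and retaining label, or heterophilic antibodies bridging the two reagents. AFP-free serum would then read above the buffer blank. A constant excess equivalent to 5 pg/mL would add 0.5 ng/mL to the hundredfold result and 1 ng/mL to the two-hundredfold result. For a 5 ng/mL pool, that would separate them by about 9%. A serious disagreement would thus need a background comparable to the lowest standard or greater, which blocking, high dilution and sequential washing make unlikely. AFP-free serum should read close to the blank.

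Interference proportional to serum concentration would survive the dilution correction unnoticed, so agreement alone cannot establish accuracy. Nothing here particularly suggests such a bias, although a reference serum would check it before the value is assigned.

The two corrected concentrations should agree within assay precision, roughly 10–15%. The hundredfold dilution should contain twice the concentration of the other, for example 50 and 25 pg/mL, both giving 5 ng/mL. The spreadsheet should convert each signal through the standard curve, multiply by 100 or 200, check that the ratio is near one, and average the results.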